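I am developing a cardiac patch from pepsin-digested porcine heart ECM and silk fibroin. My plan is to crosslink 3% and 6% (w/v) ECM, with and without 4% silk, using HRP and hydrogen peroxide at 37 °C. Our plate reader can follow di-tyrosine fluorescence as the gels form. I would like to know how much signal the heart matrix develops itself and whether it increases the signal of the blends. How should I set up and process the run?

Start by finding out whether your ECM dims when the reaction begins, because that decides your baseline. Pepsin-digested bovine meniscus ECM loses fluorescence for about ten minutes after HRP and peroxide are added, and loses more with more peroxide. A starting reading and a no-peroxide control both miss this loss, so subtracting them can hide the later rise below zero. Whether heart ECM does the same needs checking.

1. At each ECM concentration, prepare triplicate ECM-only wells for 10 U/mL HRP and 0.01% H2O2, and matching controls with water replacing peroxide. Include silk with both reagents to confirm that they work.

2. At 37 °C, using 360 nm excitation and 460 nm emission, read before addition, immediately afterward and every 2 minutes for 30 minutes.

3. If treated ECM falls below its controls by more than the replicate scatter, it has a dip, although this does not tell you why. If it does not, and silk brightens, keep first-reading subtraction. Rapid crosslinking could mask a loss, but a later zero would discard real early signal. If silk fails to brighten, replace the reagents and repeat.

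4. For the main run, give both reagents to 3% ECM, 6% ECM, 4% silk and both blends. Read every 5 minutes for 180 minutes.

5. Zero any ECM that dips at its own minimum, and report the drop separately. Nobody has shown this to be more accurate than ordinary subtraction, and it omits crosslinking during the dip and leaves later loss uncorrected. Zero silk and blends at their first readings.

6. Add the silk curve to the matching ECM curve at each time point. Re-zeroing raises this sum, so a blend that falls short by up to the drop may contain a hidden dip. An excess does not demonstrate silk–ECM crosslinks.

Report each blend beside its sum, stating which baseline the heart ECM required.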